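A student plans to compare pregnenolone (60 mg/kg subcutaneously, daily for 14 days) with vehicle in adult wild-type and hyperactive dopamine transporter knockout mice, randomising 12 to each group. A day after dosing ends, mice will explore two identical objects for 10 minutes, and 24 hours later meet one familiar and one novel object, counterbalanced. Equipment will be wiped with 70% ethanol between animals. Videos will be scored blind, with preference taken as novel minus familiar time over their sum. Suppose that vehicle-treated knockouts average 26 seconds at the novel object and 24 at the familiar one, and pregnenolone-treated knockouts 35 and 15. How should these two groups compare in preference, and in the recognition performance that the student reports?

Preference is (26 − 24)/50 = 0.04 for vehicle-treated knockouts and (35 − 15)/50 = 0.40 for pregnenolone-treated knockouts, where zero is chance. Could hyperactive mice simply spend too little time at the objects to show a preference? That would require scant exploration, but both groups total 50 seconds, which is ample and identical. They differ in how they divide that time, giving the novel object 52% and 70% respectively. Subject to the usual statistical comparison across individual mice, the student should report that vehicle-treated knockouts perform essentially at chance, while pregnenolone-treated knockouts clearly prefer the novel object and show better 24-hour recognition.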